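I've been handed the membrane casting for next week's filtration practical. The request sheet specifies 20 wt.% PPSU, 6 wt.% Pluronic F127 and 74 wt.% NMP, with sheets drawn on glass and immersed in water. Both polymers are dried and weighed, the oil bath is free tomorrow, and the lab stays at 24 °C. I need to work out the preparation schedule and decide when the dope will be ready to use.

Thorough dissolution comes first, so I'll stir hard at 120 °C for about 5 hours. Will it need any special treatment afterward? At 10–15 wt.% F127, this dope would be two-phase from 20 °C to boiling, and I'd have to chill it to about −16 °C and bring it back only to room temperature. Mine contains 6 wt.%, comfortably below the room-temperature limit of roughly 10, so chilling serves no purpose. I'll degas it closed at 60 °C for about 12 hours, cool it to ambient, confirm that it's clear and cast normally.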